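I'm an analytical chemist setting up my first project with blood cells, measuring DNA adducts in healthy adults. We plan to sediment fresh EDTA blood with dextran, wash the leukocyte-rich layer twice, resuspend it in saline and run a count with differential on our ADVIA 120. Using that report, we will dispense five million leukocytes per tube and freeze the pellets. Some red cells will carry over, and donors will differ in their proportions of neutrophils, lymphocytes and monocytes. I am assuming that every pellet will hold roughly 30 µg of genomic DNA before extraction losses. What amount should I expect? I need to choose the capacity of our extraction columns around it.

A diploid human nucleus holds about 6.4 to 6.6 pg of DNA, so five million should contain 32 to 33 µg. What matters is whether anything between the blood tube and the pellet breaks that link between count and mass.

Dextran sedimentation and washing will lose some cells and may favour certain types, but the count comes afterwards, so those losses are already accounted for. Donor differentials should not matter either. Neutrophils, lymphocytes and monocytes are all diploid, despite their different nuclear shapes, and very few are replicating DNA in healthy blood.

Carried-over red cells have no nuclei, and nucleated red cells are essentially absent in healthy adults. Platelets contribute only mitochondrial DNA, negligible by mass. Could red cells inflate the count instead? The ADVIA lyses them for its leukocyte measurements, so modest carryover should not. Saline is a different matrix from whole blood and might disturb the differential, but I need only the total, and I know no firm reason to expect a large error in that for fresh, washed cells.

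After counting, cells can settle or clump during dispensing, and a few can leave with the supernatant. With normal mixing and prompt handling, these should produce modest scatter or a slight shortfall, which would not overload a column. Freezing ruptures membranes but leaves the DNA in the tube, provided the whole thawed pellet goes into lysis.

I am fairly confident that your assumption holds. Expect about 30 to 33 µg per pellet before extraction, with somewhat less recovered, and go ahead as planned with columns rated comfortably above that, around 50 µg or more.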